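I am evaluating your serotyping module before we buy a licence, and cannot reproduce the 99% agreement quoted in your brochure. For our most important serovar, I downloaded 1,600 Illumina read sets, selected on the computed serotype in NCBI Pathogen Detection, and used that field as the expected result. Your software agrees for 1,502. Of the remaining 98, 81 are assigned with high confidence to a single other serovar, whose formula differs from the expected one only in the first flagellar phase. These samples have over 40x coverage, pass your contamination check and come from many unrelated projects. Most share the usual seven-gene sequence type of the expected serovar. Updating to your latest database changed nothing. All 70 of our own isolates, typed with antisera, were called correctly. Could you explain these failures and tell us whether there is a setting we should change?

I would not change a setting. For those 81, I suspect the expected result. NCBI's field is a stored SeqSero2 prediction, and a fresh run can disagree with it systematically, for reasons that are unclear. Run SeqSero2 yourself on assemblies of all 1,600 and recalculate agreement. The shared sequence type cannot decide this, nor can a cgMLST serovar label, since close relatives can differ at fliC.

Please send us the 98 accessions and your software version, so that we can check for a missing or mislabelled allele in our database and examine the other 17 separately. If your rerun, a fliC tree and genome clustering with serotyped references all support the second serovar, relabel the 81. Check the BioSample records for laboratory serotypes too. Phase 1 agglutination of a few discordant isolates would settle it.

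Your 93.9% measures agreement between two programs, while your 70 isolates test against serology. Until this is resolved, confirm calls of that second serovar with antisera.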